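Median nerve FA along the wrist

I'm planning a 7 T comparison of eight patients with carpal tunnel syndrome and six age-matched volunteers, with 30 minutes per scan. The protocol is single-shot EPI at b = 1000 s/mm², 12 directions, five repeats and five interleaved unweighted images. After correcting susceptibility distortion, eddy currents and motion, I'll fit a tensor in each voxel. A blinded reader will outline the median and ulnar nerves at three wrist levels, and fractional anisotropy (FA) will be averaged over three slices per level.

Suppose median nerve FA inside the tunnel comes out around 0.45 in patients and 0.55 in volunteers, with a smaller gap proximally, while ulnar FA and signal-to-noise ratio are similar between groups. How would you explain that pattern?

Lower FA means diffusion is less strongly aligned with the nerve. Could twelve directions distort it enough to create this gap? A tensor needs six, and twelve well-spread directions with five repeats should leave only a small orientation-dependent error, well below 0.10. Both groups also share the scheme, have similar signal-to-noise ratios and agree on ulnar FA, so sampling is not a credible explanation.

The gap is largest where the median nerve is compressed, and it spares the ulnar nerve, which runs outside the tunnel. The pattern therefore indicates focal compression-related change in the median nerve, probably oedema and myelin or axonal disruption allowing more diffusion across the fibres.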